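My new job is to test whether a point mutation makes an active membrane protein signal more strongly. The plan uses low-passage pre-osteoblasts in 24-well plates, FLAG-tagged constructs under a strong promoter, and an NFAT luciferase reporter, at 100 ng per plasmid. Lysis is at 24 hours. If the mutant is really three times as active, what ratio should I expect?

Each transfected cell will spend a day making far more protein than it normally holds. Once even the poorer version is plentiful enough for a full response, being better earns nothing. I remember that unequal cancer vaccine antigens can perform alike in a powerful vector, possibly because every recipient cell makes more than enough. My wild type could be that poorer antigen. The ratio may well be near one, probably through saturation, and I'd wrongly call the mutation neutral.

To see the gap I need an earlier reading or less plasmid. Indirect signalling doesn't oblige me to wait, so I'll keep the doses and harvest at about 9 hours. I'll divide each signal by a neutral control from that hour, check that both variants are still rising, and immunoblot matching wells before trusting the ratio.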